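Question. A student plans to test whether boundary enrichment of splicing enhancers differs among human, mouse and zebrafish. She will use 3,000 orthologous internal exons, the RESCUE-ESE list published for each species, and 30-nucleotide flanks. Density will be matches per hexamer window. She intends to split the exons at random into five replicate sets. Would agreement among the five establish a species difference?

Model answer. Unequal exon lengths are no obstacle, because counts are expressed per window. However, every replicate of a species inherits a predicted reference that the other species do not use. Replication reveals sampling noise, while an error in the reference repeats itself and looks like a reliable finding.

All five sets will probably show weak or reversed enrichment in zebrafish. Its hexamers are largely C-rich and A-poor and favour amino acids avoided near its boundaries, yet its amino acid trends closely follow those of mammals. She could report divergence where little exists.

Agreement is therefore insufficient, and each list must be tested before scanning. She should compare its base composition with coding sequence and verified enhancers, then rank-correlate each amino acid's representation in the list with its frequency slope over codons 2 to 34. Mammalian lists give the expected negative sign, whereas the zebrafish list gives a positive one. She should repeat this test on the human list and the shared motifs, scan all species with whichever pass, and distrust any difference that depends on the list.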